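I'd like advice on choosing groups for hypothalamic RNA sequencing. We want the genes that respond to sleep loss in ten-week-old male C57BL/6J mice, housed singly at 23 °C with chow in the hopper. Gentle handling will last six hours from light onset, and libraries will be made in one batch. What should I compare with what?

Start with what else your treatment moves. Prolonging wakefulness can alter both calories used and calories eaten, and a tissue that senses energy may report either. In your hypothalami, hunger genes could end up labelled as sleep genes, though how much this happens is untested.

Such mice can lose about 5% of their weight despite the chow. Labs get mixed results, with intake anywhere from unchanged to more than doubled, so check yours. Measure intake, subtracting spillage, and compare each mouse's final weight with its mean at that hour on two baseline days.

If intake rises, match it or take food from both groups, remembering that a deficit remains possible. If weight falls, pair-feeding alone won't do. Use three groups: sleeping with chow, deprived with chow, and sleeping without chow for the same six hours. Tune the fast to match the weight loss, verify that those mice sleep, and collect together without refeeding. Shortlist genes that distinguish deprived mice from both controls.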